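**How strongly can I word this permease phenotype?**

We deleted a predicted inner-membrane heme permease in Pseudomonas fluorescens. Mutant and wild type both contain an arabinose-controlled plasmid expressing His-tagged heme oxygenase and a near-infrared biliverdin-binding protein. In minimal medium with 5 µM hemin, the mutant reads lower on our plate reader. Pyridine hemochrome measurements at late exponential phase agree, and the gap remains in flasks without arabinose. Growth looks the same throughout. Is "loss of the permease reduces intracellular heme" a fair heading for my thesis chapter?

**Accepted answer:** So far you can defend "the mutant has less heme when both strains carry the sensor." The permease deletion alone might lower heme, do nothing or raise it.

The catch is your no-arabinose flasks. They still contain the gene for an enzyme that breaks down heme, behind a promoter that can leak. A transport mutant may adjust to that drain differently from wild type, with no visible growth penalty. Hemochrome agreement tells you that the plate reader was right about those cells, but it cannot tell you what they would contain without the sensor.

To find out, set up wild type and mutant with **empty vector or no plasmid**, together with your plus- and minus-arabinose sensor cultures. Use the same minimal medium, 5 µM hemin and harvest time, with several independent cultures per group. Measure heme chemically in all of them and divide by biomass.

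Next, work out R = mutant/wild type for each of the three conditions. Your heading must follow the sensor-free R. Also compute log(R with sensor) − log(R without sensor), using the biological replicates for a confidence interval. If this is clearly nonzero, the phenotype depends on the construct, however closely your two arabinose conditions match.

Run an anti-His blot on the uninduced cells to see whether oxygenase is present. Then check the sensor-free result by porphyrin fluorescence as well as hemochrome. The fluorescence method strips out heme's iron, so preexisting protoporphyrin inflates the reading unless you subtract an unheated blank. Should the methods still conflict, say that the direction is unsettled.

Don't assume that your result will flip. The evidence for reversal is limited, leakage has not been proved to cause it, and there is no factor you can apply to correct your existing numbers. You need the direct comparison in your own species.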